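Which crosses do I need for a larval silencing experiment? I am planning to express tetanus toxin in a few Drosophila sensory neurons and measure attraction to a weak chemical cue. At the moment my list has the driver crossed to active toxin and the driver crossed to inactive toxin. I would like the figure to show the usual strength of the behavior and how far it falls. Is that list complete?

Add larvae carrying UAS-TNT and your driver's empty landing site. They express neither toxin. With R58F10-GAL4 and dilute synthetic pheromones, inactive-toxin larvae score below non-expressing larvae but above silenced ones. Your inactive control might also sit low, making both the usual behavior and its fall look too small.

Test the three genotypes together in matched backgrounds at your working dose. Keep the inactive group to identify the loss that needs active toxin. In the figure, label the non-expressing group as normal and measure the total fall from there.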